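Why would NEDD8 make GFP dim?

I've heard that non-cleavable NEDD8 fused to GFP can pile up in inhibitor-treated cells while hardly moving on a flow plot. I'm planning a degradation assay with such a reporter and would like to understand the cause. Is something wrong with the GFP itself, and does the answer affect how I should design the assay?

The GFP probably folds poorly or fails to mature its chromophore, but the mechanism hasn't been settled. What is known is that, in mouse EL4 cells, the dimness depends on joining NEDD8 directly to GFP. Expect about fivefold less light per unit of accumulated protein there than from a ligand-rescued unstable GFP. The same fusion is as bright as free GFP in E. coli, so green bacteria offer no reassurance.

You can act without knowing the cause. Inserting SIINFEKL at the junction markedly increases the EL4 fluorescence response to MLN7243, and turnover remains quick. Other linkers have not been shown to do this.

To learn how your cells behave, apply 10 µM MLN7243 or DMSO for 3 h to your reporter and to a known fluorescent, destabilized GFP cleared through ubiquitination. Measure each sample by flow and linear-range GFP blot, then divide the fluorescence increase by the protein increase.

Build with SIINFEKL, switch from blots to flow once intact fusion accumulates with a comparable ratio, and keep blotting the negatives.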